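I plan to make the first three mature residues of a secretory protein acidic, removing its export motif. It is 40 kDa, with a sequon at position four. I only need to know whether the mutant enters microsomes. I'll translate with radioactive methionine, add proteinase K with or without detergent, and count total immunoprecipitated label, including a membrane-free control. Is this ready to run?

Best answer: You are editing right against another functional site, so ask whether an unintended second loss could masquerade as the one you're testing. Acidic residues there can prevent glycosylation of an intact sequon without affecting signal cleavage. Reports disagree between proteins, so anyone judging import from band positions should check with glycan-free standards and a glycosidase. Otherwise a missing sugar could pass for failed entry.

Your readout, though, is total protected methionine label. The membrane shields a luminal chain whether or not it carries sugar, and the sugar contributes no counts. Your mutant may well lack its glycan, and your answer would be the same.

Go ahead as written. Protection above the membrane-free control that disappears with detergent shows that the mutant gets in.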